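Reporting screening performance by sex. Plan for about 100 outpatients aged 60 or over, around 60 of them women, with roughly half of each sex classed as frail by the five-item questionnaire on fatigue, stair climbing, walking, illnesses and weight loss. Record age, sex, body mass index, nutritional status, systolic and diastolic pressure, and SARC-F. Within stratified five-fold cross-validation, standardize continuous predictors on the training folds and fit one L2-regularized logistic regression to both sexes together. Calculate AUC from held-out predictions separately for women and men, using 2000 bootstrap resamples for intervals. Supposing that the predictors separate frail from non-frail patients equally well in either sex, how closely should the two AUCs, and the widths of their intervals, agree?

The signal starts with the questionnaire, which collapses five answers into frail or non-frail and leaves severity behind. Some of those answers reappear among your predictors, since SARC-F asks about walking and stairs, and nutritional assessment usually covers weight loss. That overlap will raise both AUCs and matters for claims about independent validity, but under your supposition it favours neither sex.

The predictors then become a single score. Standardizing within training folds loses nothing and leaks nothing, but logistic regression leaves behind curvature and interactions, so could the AUCs reflect the model more than the patients? To open a gap, it would have to miss a strong pattern in one sex, or the sexes would need quite different coefficients, with the fit leaning towards the more numerous women. Here the main signal probably rises steadily with SARC-F and poorer nutrition in both, so any loss should be small and shared. The sex term itself shifts everyone of that sex equally within a fold and leaves their ranking alone.

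Pooling held-out scores mixes five slightly different models, which adds a little noise, limited by stratification. What finally reaches each AUC is a ranking of about 30 frail against 30 non-frail women, or 20 against 20 men. Those counts govern precision, and 2000 resamples merely stabilize the interval endpoints.

The two AUCs should therefore agree in expectation, but only loosely in your sample. At a true AUC of 0.80, rough standard errors are 0.06 for women and 0.07 for men, or 0.09 for the difference. Gaps of 0.05 to 0.10 would be ordinary, and up to about 0.18 compatible with chance. Expect 95% intervals roughly 0.23 wide for women and 0.28 for men, making the men's about 20 to 25% wider, although whichever sex happens to score higher will tend to have its interval narrowed.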